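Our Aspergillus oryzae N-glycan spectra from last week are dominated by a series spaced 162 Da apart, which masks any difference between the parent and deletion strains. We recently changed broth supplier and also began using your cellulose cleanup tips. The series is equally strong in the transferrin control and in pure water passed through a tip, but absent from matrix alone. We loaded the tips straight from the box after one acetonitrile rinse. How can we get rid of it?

The tips are almost certainly shedding hexose oligomers from the cellulose. Your water blank gives the full series without any broth, and one acetonitrile rinse won't remove these water-soluble sugars.

- Wash each tip with five to ten full volumes of water, then three of your elution solvent, discarding each wash.
- Equilibrate three times with 80 to 85% acetonitrile containing 0.1% TFA, and load in the same solvent.
- Before using samples, check that a water blank is clean and transferrin gives its expected glycans.

If the series persists, send us the lot number and blank spectrum, and switch to another lot or porous graphitised carbon. Repeat from retained digest or a fresh release, because the oligomers will copurify with your glycans. Avoid simply subtracting the blank, since that won't restore suppressed signals.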